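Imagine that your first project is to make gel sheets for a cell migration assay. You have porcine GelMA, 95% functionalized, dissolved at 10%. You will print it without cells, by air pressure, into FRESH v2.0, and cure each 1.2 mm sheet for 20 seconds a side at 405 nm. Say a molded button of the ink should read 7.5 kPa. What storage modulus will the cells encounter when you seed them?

Your best guess is about 500 pascals. GelMA printed in this bath is roughly fifteen times softer than the same ink set in a mold, even when you fill the shape completely. It also swells about twice as much. You may picture bath particles melting out and leaving holes, and that is possible, but so are weaker curing, dilution and strands that fuse badly.

Now, dividing by fifteen only gets you through the planning meeting. For a number you can publish, melt off the bath and put the sheet itself on the rheometer. Punch out eight-millimeter discs, grip them between sandpapered plates, and use 37 degrees, one percent strain and 0.1 radians per second. Run castings from the same batch alongside, with the same thickness, light and washes. Do about three batches, because printing is less repeatable, and write down your pressure. Give a few sheets more light, and change your cure if they gain back much of the stiffness.

Then report what the printed sheets measure on the day your cells meet them.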